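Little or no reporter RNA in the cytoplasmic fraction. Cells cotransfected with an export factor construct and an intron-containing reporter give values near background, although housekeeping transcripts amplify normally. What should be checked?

First check that the export factor is actually working, since intron-containing RNA stays nuclear without it. Blot for the protein, and confirm that the reporter carries the matching response element, in the sense orientation and within the unspliced transcript. If expression is poor, try a fresh prep or an untagged construct, titrating from about 1:20 to 1:2 relative to reporter DNA.

Next most likely is poor transfection or reporter expression, which housekeeping transcripts cannot reveal. Include a GFP plasmid, use healthy cells at about 70% confluence, and harvest at 24 to 48 hours. The reporter PCR could also be failing, so test it on diluted plasmid and replace the primers if necessary.

The quickest way to separate these is to measure spliced and unspliced reporter in total, nuclear and cytoplasmic RNA, alongside a known working pair such as HIV-1 Rev and an RRE reporter. Unspliced RNA confined to the nucleus indicates failed export. Nothing anywhere points to transfection, expression or detection. Only spliced RNA suggests that splicing outruns export, which calls for weaker splice sites or an established reporter.

Treat with DNase and include no-RT controls, because leftover plasmid looks just like unspliced RNA. If reporter protein is induced normally, export is working, so check recovery by repeating the fractionation with fresh, cold buffer and RNase inhibitor.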